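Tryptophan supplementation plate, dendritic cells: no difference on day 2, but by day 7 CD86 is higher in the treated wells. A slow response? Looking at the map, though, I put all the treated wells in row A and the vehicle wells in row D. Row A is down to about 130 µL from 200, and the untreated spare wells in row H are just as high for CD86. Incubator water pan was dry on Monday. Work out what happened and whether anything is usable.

This is most likely an evaporation edge effect rather than a slow response to tryptophan. Rows A and H are both outer rows, and the untreated cells in H have CD86 just as high as the treated cells in A, so position is enough to explain the result. Going from 200 to 130 µL concentrates everything in the medium about 1.5-fold, taking osmolality from roughly 290 to 450 mOsm/kg, which could readily stress and activate dendritic cells. The dry pan and the delay both fit, because the loss builds up over days.

To confirm, measure the remaining volumes in rows A, D and H, and their osmolality if you can. Row H should be depleted like A, with D closer to 200 µL. Check viability and the CD86 gating too, since dying cells bind antibody nonspecifically. If H has not lost volume, look for another difference in those spare wells, such as seeding density or feeding.

The day 7 comparison of A with D can't be used, because treatment and position are completely confounded and no normalization will separate them. A against H is a rough check that suggests no large tryptophan effect, but both were stressed and H had no vehicle. Day 2 is usable as a preliminary negative, provided the volumes were still normal then. Check any other long cultures that shared the incubator as well.

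For the repeat, refill the pan and put it on a weekly check. Fill the perimeter wells with 200 µL of sterile PBS, and randomize treated and vehicle wells across the inner 60. Include an LPS control, around 100 ng/mL for the last 24 hours, and read at days 2, 4 and 7 with a viability dye, using at least three donors or mice. Weighing the plate between feeds will reveal evaporation early. Standard RPMI already contains about 25 µM tryptophan, so adding defined amounts to tryptophan-free medium with dialyzed serum would give you a cleaner dose response.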